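Dear student,

Anyone displaying a receptor on yeast would assume that its entire extracellular region is the safest choice. Yet a short hydrophobic stretch at one end can spoil display, probably by causing aggregation. Trim it, and more protein reaches the surface.

Geneticists meet something similar. Destroying one binding site can silence an enhancer, suggesting that it supplied essential activation. But if it merely restrained a repressor, destroying the repressor's sites too restores expression. Both failures arise from something still present.

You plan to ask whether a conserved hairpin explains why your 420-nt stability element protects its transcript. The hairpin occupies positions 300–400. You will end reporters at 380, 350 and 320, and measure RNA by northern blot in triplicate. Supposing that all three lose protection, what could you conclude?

Each reporter keeps a piece of the thing being tested, and a retained piece can obstruct whatever does the real work. Your leftover stem could be the counterpart of the hydrophobic tail or the unrestrained repressor, perhaps by pairing with the core. You might then credit protection to a hairpin that contributes nothing.

So even three failures would not establish a requirement. Add reporters ending at 295, 288 and 280, which lack the whole hairpin. If they work reproducibly, it is dispensable in this reporter. If they fail, remove the next domain too before accepting the original boundary. Whichever happens, let the shortest active reporter define the element, regardless of failures among longer ones.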